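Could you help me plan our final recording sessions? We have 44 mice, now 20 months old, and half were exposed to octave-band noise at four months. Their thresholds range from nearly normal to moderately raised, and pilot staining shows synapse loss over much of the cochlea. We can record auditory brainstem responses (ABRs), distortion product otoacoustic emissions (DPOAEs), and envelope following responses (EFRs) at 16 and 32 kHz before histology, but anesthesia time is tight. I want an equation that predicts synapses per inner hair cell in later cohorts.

Give first priority to ABR wave 1 amplitude at 60 dB SPL. It is tempting to use 80 to minimize outer hair cell effects, but with broad loss like yours, 60 predicts better despite mixed thresholds. Expect an error near two synapses per cell, about half a synapse less than at 80 and similar to the best EFR. Recording only at 80 could make the EFR look superior.

1. Try 60 dB in your poorest ears first. If the peak is unclear, collect more averages before turning up the sound.

2. Add 70 and 80 dB if time permits, and model each separately. Collapsing them into a growth slope is unlikely to help.

3. Pair recordings with counts at the same frequency and fit synapses = b0 + b1 × amplitude + b2 × DPOAE. Use either DPOAE threshold or its level at L2 = 40 dB SPL. That term is optional for wave 1, but retain it for EFRs, especially with sinusoidal modulation.

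4. If you want an EFR, present 1000 Hz rectangular modulation at 70 dB SPL, full depth, and a 25% duty cycle. Sum the amplitudes at 1, 2, 3, 4, and 5 kHz and take 20 log10 of the sum, without normalizing to the noise floor. It will add little to the 60 dB ABR.

5. Calculate root-mean-square error by repeated ten-fold cross-validation, grouping by mouse and choosing levels within training folds. Accept a model only if it beats both intercept-only and DPOAE-only versions. Plot residuals against threshold, frequency, and exposure history.

Do not apply the equation to freshly exposed mice with focal lesions, where it will overestimate surviving synapses. The evidence is limited to one strain at your two frequencies, so let your validation confirm the level. Lower levels and matched sensation levels are untested. Finally, hair cell damage and synapse loss tend to occur together, so accurate prediction does not establish specificity for synapses.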